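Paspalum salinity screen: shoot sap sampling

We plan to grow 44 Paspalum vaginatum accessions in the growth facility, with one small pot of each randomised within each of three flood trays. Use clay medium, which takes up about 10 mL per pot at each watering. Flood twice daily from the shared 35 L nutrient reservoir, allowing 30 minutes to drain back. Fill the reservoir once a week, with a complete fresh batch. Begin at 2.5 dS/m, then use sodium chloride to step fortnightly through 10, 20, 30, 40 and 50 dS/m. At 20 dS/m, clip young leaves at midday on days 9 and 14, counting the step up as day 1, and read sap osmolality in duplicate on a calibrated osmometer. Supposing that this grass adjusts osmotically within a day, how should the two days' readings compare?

If the grass adjusts within a day, I expect its sap to track the salinity around its roots. The readings should match only if that salinity is the same on both days, so I need to check how much water the reservoir loses between fills.

There are 132 pots, each taking up about 10 mL twice daily, which removes about 2.6 L a day from 35 L. That uptake replaces water lost by evaporation and transpiration, both of which leave salt behind. The fresh batch arrives on day 8. By midday on day 9, roughly 3 to 4 L has gone, concentrating the solution about 1.1-fold. By midday on day 14, roughly 16 to 17 L has gone, concentrating it about 1.8- to 1.9-fold.

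Could the salt leave with the water and spare the reservoir? The plants take up only a small share, and salt left in the clay mixes back during later floods. Water held in the pots will soften the rise somewhat, but any salt that fails to wash back remains around the roots. I can't see either effect cancelling the loss of nearly half the reservoir.

So I estimate roughly 22 dS/m on day 9 and the low to upper 30s on day 14, a gap at least as large as one planned treatment step. Taking 20 dS/m as roughly 400 mOsm/kg, the external solution gains something like 200 to 300 mOsm/kg between samplings.

I therefore expect day 14 sap to read clearly higher, plausibly by a similar 200 to 300 mOsm/kg, because the plants are promptly following a rising salinity. It could easily be mistaken for slow adjustment at a constant 20 dS/m. I would top the reservoir up to 35 L daily with deionised water after drainage and check conductivity, including at sampling. With salinity held steady, the two readings should be similar.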